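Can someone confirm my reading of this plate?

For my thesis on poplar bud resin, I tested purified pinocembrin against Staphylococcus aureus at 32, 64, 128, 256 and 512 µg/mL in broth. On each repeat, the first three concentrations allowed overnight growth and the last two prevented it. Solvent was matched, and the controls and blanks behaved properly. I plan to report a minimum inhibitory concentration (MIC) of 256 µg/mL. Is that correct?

Best answer: Pinocembrin is a flavanone, and your wells show its expected ordinary response, with inhibition persisting as the dose climbs. Report 256 µg/mL.

The compounds to watch are certain flavonols, such as kaempferol, which can permit renewed growth at twice or four times their MIC. Dismissing those requires reading a complete twofold series over about 8–512 µg/mL. Nothing on your plate suggests that complication or calls for extra work.

Findings on reversal are limited and vary among labs, so name your strain and check any new compound or isolate separately.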